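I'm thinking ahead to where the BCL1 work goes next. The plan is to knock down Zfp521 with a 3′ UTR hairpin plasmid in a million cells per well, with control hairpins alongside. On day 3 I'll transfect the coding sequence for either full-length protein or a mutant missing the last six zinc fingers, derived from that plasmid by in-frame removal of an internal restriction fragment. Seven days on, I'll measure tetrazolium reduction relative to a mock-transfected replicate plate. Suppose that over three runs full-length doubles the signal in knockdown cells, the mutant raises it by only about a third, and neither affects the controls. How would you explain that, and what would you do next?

Both constructs lack the 3′ UTR, so both should escape the hairpin. The mutant plasmid is shorter, but six fingers represent roughly 0.5 to 0.7 kb of perhaps 9 kb. Equal masses give it under 10% more copies, which is too small and in the wrong direction to explain a threefold smaller gain.

Saturation deserves more thought. A million cells doubling roughly daily would fill a typical well within a few days unless split. That could conceal effects in the controls and compress the full-length rescue, but it would not readily create the gap between constructs. Plasmid dilution should affect both similarly, and an early survival advantage can persist after expression fades.

The deletion could also destabilise or mislocalise the protein. A severalfold drop in nuclear protein might explain the gap, and is worth checking.

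The likeliest explanation is that full-length Zfp521 rescues an on-target growth or survival defect, and that the last six fingers supply much, but not all, of that activity. Next, compare protein levels and localisation about two days after transfection, and confirm rescue with cell counts and annexin staining in unsaturated cultures. Then test EBF1 binding, which involves the C-terminal fingers, and map the requirement with individual finger mutations.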